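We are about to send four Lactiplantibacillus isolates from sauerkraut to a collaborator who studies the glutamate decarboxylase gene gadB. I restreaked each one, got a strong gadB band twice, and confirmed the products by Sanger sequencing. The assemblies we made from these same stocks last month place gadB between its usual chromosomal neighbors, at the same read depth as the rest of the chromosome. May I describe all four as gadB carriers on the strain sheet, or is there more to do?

Restreaking and sequencing a band is the customary confirmation, and on its own it can mislead, because isolates from mixed communities may bring along trace template that keeps amplifying. That worry applies when nothing ties the product to the isolate's genome.

Your assemblies already make that connection. They show gadB in its expected surroundings at full chromosomal depth, which a trace could not produce. Your PCR results can be read at face value, and no further measurement is needed. Label all four as carriers, include the gene coordinates, and ship them.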